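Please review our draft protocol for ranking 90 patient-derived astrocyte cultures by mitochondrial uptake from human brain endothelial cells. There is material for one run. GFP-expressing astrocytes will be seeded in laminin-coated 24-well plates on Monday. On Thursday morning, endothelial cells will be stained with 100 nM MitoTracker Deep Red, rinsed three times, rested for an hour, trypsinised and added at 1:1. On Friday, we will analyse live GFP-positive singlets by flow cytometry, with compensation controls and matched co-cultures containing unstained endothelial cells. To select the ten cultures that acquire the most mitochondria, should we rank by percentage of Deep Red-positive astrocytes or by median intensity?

Either ranking depends on Deep Red in an astrocyte representing mitochondria from a donor, so first consider how much signal could arrive by other routes. At 1:1, an astrocyte acquiring 1% of an endothelial cell's mitochondria would gain about 1% of its fluorescence. That fraction is a guess, but even at several times that level, only a few percent of the donor's dye would need to move independently to rival it.

Three rinses and an hour's rest should remove most dye left in the medium, but they leave the large reservoir inside the donors. Deep Red is membrane-permeant, and not all of it becomes covalently attached. It loads cells within tens of minutes, and your co-culture gives it roughly a day to redistribute into the astrocytes' own mitochondria. That accumulation will depend on their mitochondrial mass, membrane potential and contact with donors, all of which may differ between patients.

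Singlet gating deals with most attached endothelial cells, while compensation and unstained co-cultures cover spillover and autofluorescence. None of these reveals dye transfer. A conditioned-medium control would miss dye passed at cell contacts, so it would not give you a reliable correction either. Percentage positive could approach 100% without any organelles moving, and median intensity could simply select the ten cultures that concentrate dye best.

With only one run, the risk of selecting the wrong cultures is too high for either metric as drafted. Postpone seeding until you have endothelial cells expressing a mitochondrially targeted fluorescent protein, such as mito-mCherry. Pilot these on expendable astrocytes, confirming by confocal imaging that sorted positive cells contain internalised mitochondria. Then rank the 90 cultures by percentage positive, gated against their matched unlabelled co-cultures, since the median will mostly reflect background if only a minority of cells acquire mitochondria.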